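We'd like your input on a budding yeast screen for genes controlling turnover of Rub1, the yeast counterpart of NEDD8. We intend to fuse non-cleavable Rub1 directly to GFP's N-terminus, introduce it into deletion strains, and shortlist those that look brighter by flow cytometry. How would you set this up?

The linker-free junction catches my eye. In mouse EL4 cells, it leaves non-cleavable NEDD8-GFP so dim that flow can miss accumulation. Should Rub1 behave similarly, you would lose real hits. Try inserting SIINFEKL, a spacer that boosts fluorescence in EL4 while keeping degradation quick. In your yeast, block degradation and divide the fluorescence increase by the protein increase on a quantitative GFP blot. Compare that ratio with a dependable destabilized GFP's. Launch the screen once intact fusion accumulates and the ratios agree, and blot unshifted candidates before rejecting them.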